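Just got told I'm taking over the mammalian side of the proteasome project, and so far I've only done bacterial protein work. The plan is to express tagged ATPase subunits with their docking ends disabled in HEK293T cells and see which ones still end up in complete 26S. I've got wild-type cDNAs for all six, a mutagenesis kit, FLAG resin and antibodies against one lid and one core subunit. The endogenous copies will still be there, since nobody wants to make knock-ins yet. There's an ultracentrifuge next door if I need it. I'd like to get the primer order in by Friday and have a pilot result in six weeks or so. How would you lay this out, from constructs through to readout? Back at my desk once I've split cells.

I'd compare each wild-type subunit with its tail deletion by transient transfection and FLAG pulldown, blotting for lid and core. Endogenous copies are fine because you follow only the tagged subunit.

1. By Friday, order primers for twelve constructs, all with N-terminal FLAG in a mammalian expression vector, since C-terminal tags obstruct docking. Make the mutants by introducing a stop that removes the last three residues.
2. In weeks one and two, clone and sequence everything.
3. In week three, titrate DNA to match expression within each pair. Keep it modest, since excess subunit stays unassembled.
4. In week four, pilot the Rpt5 pair and empty vector, using one 10 cm dish and roughly 5 µg DNA each. After 48 hours, lyse cold in 50 mM Tris pH 7.5, 10% glycerol, 5 mM magnesium chloride, 2 mM ATP and 0.1% NP-40. Bind for two hours and elute with FLAG peptide. Keep ATP in the washes and avoid high salt, which separates 26S.
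5. In weeks five and six, run the full panel, comparing core-to-lid ratios within pairs.

Recovering both lid and core indicates 26S incorporation, lid alone suggests failed docking, and neither suggests failed assembly, provided the wild type works. Confirm by native gel and FLAG blot, saving the ultracentrifuge for 10 to 40% glycerol gradients on ambiguous cases.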